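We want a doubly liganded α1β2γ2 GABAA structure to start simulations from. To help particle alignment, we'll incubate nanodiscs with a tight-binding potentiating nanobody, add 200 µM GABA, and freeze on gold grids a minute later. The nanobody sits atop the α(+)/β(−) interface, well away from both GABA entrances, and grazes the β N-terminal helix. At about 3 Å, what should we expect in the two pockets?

Physical obstruction is the usual fear, but your nanobody covers neither entrance. I'm more interested in the fact that a partner favouring the ligand-bound shape arrives before the ligand. When that shape includes a shut lid, the partner can close it over nothing, and a late ligand may struggle to get in.

Your lid is loop C, on the opposite face of the β subunit being grazed. That small contact apparently tilts the subunit enough to close it. I'd therefore predict strong GABA density at the untouched β subunit and little or none at the touched one, although the evidence is thin. The backbone could still look fully bound, tempting you to simulate a ligand that you never observed.

A potentiator added first can probably keep even saturating agonist out from a distance, so preincubate with the 200 µM GABA, then add nanobody, and record both times. Refine without symmetry, choose a contour that shows strong GABA at the untouched site, and inspect the other at that level. Check that its side chains are equally well resolved, and build the second GABA only if it has density of its own.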